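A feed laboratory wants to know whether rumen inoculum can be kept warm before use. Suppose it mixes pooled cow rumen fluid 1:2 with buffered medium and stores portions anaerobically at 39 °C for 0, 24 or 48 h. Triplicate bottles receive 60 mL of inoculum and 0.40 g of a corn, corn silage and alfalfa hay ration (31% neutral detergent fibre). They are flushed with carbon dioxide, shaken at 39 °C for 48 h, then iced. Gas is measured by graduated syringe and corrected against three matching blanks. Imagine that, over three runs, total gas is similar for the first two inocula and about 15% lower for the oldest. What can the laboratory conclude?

One concern is that stopping at 48 h penalises an inoculum that is merely slow. This ration, however, is rich in starch and modest in fibre, so most of its gas should appear within roughly 24 h, with only a shallow tail by 48 h. A few hours of extra lag would cost a few percent. Producing a 15% deficit would take a long delay or substantially weaker fibre digestion, either of which is a real loss of inoculum performance. The flat tail does mean that a mild slowing after 24 h of storage could go unnoticed.

Storage also ferments residual feed in the rumen fluid, changing background gas and using some bicarbonate. The matching blanks remove the background difference. Buffer loss matters because roughly half the gas comes from acid reacting with bicarbonate, but 40 mL of a typical medium supplies roughly 4 mmol, with more in the rumen fluid, against about 2 mmol of acid from the feed. Exhaustion is therefore unlikely, and a final pH above about 6.2 would confirm that.

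The laboratory can conclude that buffered inoculum held anaerobically at 39 °C for 24 h gives about the same 48 h gas yield from this ration as fresh inoculum, whereas 48 h of storage lowers it by about 15%. Storage for up to a day is reasonable for this endpoint assay. The result does not establish unchanged fermentation rates, equal performance on fibrous feeds, or whether the oldest inoculum would eventually catch up.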